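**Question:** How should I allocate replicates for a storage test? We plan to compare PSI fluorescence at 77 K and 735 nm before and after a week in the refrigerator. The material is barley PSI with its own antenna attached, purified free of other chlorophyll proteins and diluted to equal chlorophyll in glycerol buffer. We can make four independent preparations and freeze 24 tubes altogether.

**Best answer:** Replication only helps if the light in your single channel belongs to the thing you name. An overlapping emitter would bias every tube, and any change in it would be blamed on your target.

In intact leaves at this temperature, PSII is such an emitter. Its slowly declining tail runs under and past the PSI band, which is why leaf work calls for detecting at the Fv/Fm minimum, around 750 nm, and fitting the leftover PSII contribution.

But that requires PSII in the sample, and your purification removes it. Stay at 735 nm, where the signal is strong. Freeze three tubes per preparation at each time, keeping geometry and freezing procedure constant. Average each trio, and analyse the four paired differences, treating the preparation as your independent unit.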